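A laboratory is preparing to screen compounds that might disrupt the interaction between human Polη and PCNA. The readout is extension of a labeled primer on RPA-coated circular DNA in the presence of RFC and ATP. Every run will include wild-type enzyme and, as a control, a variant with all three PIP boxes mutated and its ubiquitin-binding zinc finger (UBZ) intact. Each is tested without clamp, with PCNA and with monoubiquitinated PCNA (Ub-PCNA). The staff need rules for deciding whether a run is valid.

Most people would first require the control variant to give the same signal with and without PCNA, perhaps allowing a small rise with Ub-PCNA. That rule would discard good runs, because both clamps inhibit this variant. A loaded clamp appears to obstruct the primer end, and Polη needs an internal box, PIP1 or PIP3, to overcome the obstacle with unmodified PCNA. The UBZ gives stimulation only if at least one PIP box remains.

Build the rules as follows.

1. Confirm the motifs in each control and write down its expected behavior. Wild type should rise with PCNA and rise further with Ub-PCNA. The variant should fall with both.
2. Begin with 1 nM polymerase, 1.3 nM template, 360 nM RPA, 10 nM RFC and 20 nM clamp trimer, in buffer containing ATP, dNTPs, 50 mM NaCl and 10 mM magnesium chloride. Incubate for 10 minutes at 30°C, with equal compound solvent in all tubes.
3. Make sure that extension without clamp is strong enough for a drop to show, but is not saturated.
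4. Measure the fraction of primers extended past a fixed length. Divide each clamp value by the same enzyme's no-clamp value.
5. Compare the variant's no-clamp activity with a reference preparation to check catalysis.
6. Pass the run if that activity is normal, both wild-type ratios exceed one, and both variant ratios are below one.
7. If the variant's lanes are equal, check clamp loading and saturation. If they rise, look for swapped tubes or contaminating polymerase. Leave out RFC to test whether a drop depends on loading.

The pattern rests on limited, qualitative evidence, and the obstruction is inferred. Set numerical limits from replicates of verified preparations, and recheck them if you change protein ratios or move to linear DNA, from which PCNA can slide off.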